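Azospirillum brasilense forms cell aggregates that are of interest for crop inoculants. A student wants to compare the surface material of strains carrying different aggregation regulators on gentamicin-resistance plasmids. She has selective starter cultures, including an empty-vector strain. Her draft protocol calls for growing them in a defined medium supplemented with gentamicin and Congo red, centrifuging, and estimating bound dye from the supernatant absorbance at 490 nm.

Question 1. Which ingredient should she reconsider, and why?

She should reconsider gentamicin, which can precipitate Congo red and so imitate binding. Including it in a cell-free reference is insufficient, because soluble dye is still lost and bacteria may change the extent of that loss.

Question 2. How should she run the comparison?

She should pellet the selective starters, resuspend them without antibiotic, and inoculate at matched densities, omitting gentamicin from all cultures and controls. After incubating and centrifuging them together, she calculates percent bound as 100 × [1 − (S − B)/C]. Here S is the sample absorbance, B comes from a dye-free culture, and C comes from sterile dye medium. Unequal growth calls for normalizing to biomass.

Question 3. What should she verify herself?

The evidence for precipitation is qualitative and comes from liquid LB. She should incubate and spin her own sterile dye medium with and without each additive, watching for a red pellet or lower absorbance. She should also measure plasmid retention by dispersing the final cultures and dividing colony counts on gentamicin by counts without it.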